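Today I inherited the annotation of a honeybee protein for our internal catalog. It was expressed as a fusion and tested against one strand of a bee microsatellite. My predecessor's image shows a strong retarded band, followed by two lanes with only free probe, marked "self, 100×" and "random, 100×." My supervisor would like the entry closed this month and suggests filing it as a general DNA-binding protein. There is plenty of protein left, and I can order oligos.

"General" implies similar affinities for different sequences, and I have no affinities yet. The biggest gap is the other half of the microsatellite. This protein could grip the complementary strand and merely tolerate the one we happened to label.

The random lane is weak evidence too. If probe saturates a limiting amount of protein, the band retains roughly 1/(1 + x/r) of its intensity, for an x-fold excess of a competitor that binds r times more weakly. Putting in 100 and 10 gives one eleventh. A real preference could vanish on that image.

My order therefore needs both strands separately, material to anneal into duplex, and shuffled versions that preserve length and base composition. I'll add a series with increasing repeat copies in the same overall length, to find where binding levels off. One copy might be too little to hold the protein.

With biotin on the DNAs, I can measure binding by surface plasmon resonance, keeping every surface near 60 response units. I'll begin with buffer, then double the protein from 50 to 800 nM, giving each injection three minutes to associate and ten to dissociate. The range may need changing to straddle each dissociation constant.

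Equilibrium responses go into R = Rmax × P/(Kd + P), where P is protein concentration. If the traces follow simple kinetics, Kd = koff/kon also works. Because a repeat has multiple sites, I'll compare ratios of apparent Kd values, recording just a lower bound for unfittably weak binding.

I also need to see no binding from the fusion partner alone, and reduced binding from a binding-site mutant if one exists. Any conflict with the old gel calls for a new shift using the best DNA, subsaturating protein and a competitor dilution series. Buffer or immobilization could matter.

Meanwhile, the entry will say that it binds DNA, accepts unrelated DNA in excess, and has an undetermined preference. The panel may yet come out flat, and it won't tell me where the protein sits in a bee's cells.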